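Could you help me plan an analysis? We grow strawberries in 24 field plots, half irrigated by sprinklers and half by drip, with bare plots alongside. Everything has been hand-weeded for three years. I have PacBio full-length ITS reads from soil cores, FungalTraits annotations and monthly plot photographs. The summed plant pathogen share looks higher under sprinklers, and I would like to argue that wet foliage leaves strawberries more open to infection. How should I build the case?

First find out whose pathogens you have counted. The annotation means that a genus typically attacks some plant, and a single parasite of moss growing between your rows could produce the whole difference. Hand-weeding leaves moss behind. Absence from the bare plots would not identify the host either, because they lack the shade and moisture of a strawberry canopy.

1. Score moss, liverwort and weed cover from the photographs, including those of the bare plots.

2. Break the pathogen total into sequence variants and genera. For each, subtract its mean relative abundance under drip from that under sprinklers, then divide by the same difference for the whole guild. A value near 1 means that it accounts for nearly the entire effect. Test genera individually with negative binomial models and false discovery rate correction.

3. Verify the leading contributors' identities and read their host records. Sort them into plausible strawberry pathogens, generalists and specialists on other plants. Eocronartium, for instance, is described as specific to mosses.

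4. Rerun your abundance and diversity models without the dominant taxon, and again without all specialists on other hosts. Report these effect sizes beside the originals, since your argument depends most on this comparison. Include diversity because a fall in one abundant fungus raises evenness by itself.

5. If the effect vanishes, report it as that fungus's response. If its host is also another plant, you have no clear evidence of altered pressure on strawberries. A known strawberry pathogen still counts, however dominant it is, and an effect spread across such pathogens would make your foliage idea worth testing.

6. Sequence moss and strawberry tissues separately, and test whether the leading taxon tracks moss cover. Evidence that moss parasites drive such effects is thin, so let your own samples decide.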